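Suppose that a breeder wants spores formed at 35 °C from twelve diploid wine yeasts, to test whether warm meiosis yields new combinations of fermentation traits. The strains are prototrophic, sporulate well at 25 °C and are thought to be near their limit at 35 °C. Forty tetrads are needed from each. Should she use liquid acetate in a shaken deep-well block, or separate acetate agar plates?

The choice looks like one of convenience, but it is being made close to a physiological threshold, and thresholds can vary with handling. If the block restricts sporulation in the heat, she will discard useful parents as incapable.

The laboratory strain SK1 gives grounds for that suspicion. Its heat limit for sporulation depends, for unknown reasons, on the culture method: at 37 °C it sporulates abundantly on agar and barely in shaken liquid. Wine strains in blocks may differ, and agar does not rescue every background.

She should therefore plan on plates and check them against the block in a pilot. For three colonies per strain, she resuspends a 5 mL YPD overnight culture in 450 µL water and spreads 150 µL. After ten days at 35 °C she compares four-spored asci, rejecting no strain on its liquid result alone.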